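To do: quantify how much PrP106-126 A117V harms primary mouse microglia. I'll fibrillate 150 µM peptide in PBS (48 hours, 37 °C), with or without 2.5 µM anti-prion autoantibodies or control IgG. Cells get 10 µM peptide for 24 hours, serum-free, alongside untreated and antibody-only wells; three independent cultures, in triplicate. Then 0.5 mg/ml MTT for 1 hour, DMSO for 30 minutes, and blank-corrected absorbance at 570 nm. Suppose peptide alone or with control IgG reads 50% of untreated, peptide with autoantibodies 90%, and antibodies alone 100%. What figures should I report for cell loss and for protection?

MTT absorbance tracks cell number only if each cell makes the same amount of formazan. Amyloid fibrils, including those of PrP106-126, can break that assumption by speeding formazan export into surface crystals and curtailing further dye reduction in living cells. DMSO dissolves the crystals but cannot recover formazan that was never made.

At 10 µM fibrillar peptide, this could account for much or all of a 50% drop. Antibodies that prevent fibril formation would also remove the dye effect, so the rescue does not distinguish it from death. The control IgG and antibody-only wells cannot separate the two either.

I need parallel wells for live and dead cell counts with Hoechst and propidium iodide, plus LDH release, and I should inspect the MTT wells for surface needles before adding DMSO.

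For now, I will report that the peptide lowered MTT reduction by 50% and that autoantibodies restored 80% of the lost signal, calculated as (90 − 50)/(100 − 50). These data give no figure for cell loss or protection from death.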